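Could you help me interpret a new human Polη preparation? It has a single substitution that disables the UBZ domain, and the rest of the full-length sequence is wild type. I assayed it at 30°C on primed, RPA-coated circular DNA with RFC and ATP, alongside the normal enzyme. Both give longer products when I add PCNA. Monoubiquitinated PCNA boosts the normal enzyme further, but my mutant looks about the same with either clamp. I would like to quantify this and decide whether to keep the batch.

Your products reflect how well the polymerase works at a primer end where RFC has loaded a clamp. Loading appears to obstruct that end, and the internal PIP1 and PIP3 boxes overcome the obstacle. When all three PIP boxes are missing, either clamp lowers extension, even with a working UBZ. Your substitution leaves every PIP box intact, so the ordinary reading holds: PCNA stimulates, and the extra benefit from ubiquitin is lost.

1. Choose one product length and measure the fraction of primers extended beyond it in every lane.
2. Compare the mutant's no-PCNA value with that of a reference preparation to check catalytic activity.
3. Divide each clamp value by the same protein's no-PCNA value.
4. Repeat the assay to establish the scatter, keeping reactions short of saturation so that an additional boost would be visible.

Keep the batch if basal activity is normal and its two ratios are similar and above one, while wild type rises further with monoubiquitinated PCNA. What you describe fits a good UBZ mutant.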